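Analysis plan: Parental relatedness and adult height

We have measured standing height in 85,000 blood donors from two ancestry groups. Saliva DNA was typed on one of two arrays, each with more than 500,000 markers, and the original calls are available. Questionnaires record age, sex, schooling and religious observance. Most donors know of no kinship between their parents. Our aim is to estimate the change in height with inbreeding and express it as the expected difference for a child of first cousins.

Exposure and rationale. The primary exposure will be F_ROH, the proportion of the genome lying in runs of homozygosity longer than 1.5 Mb. Such segments are identical by descent and expose the rare recessive variants thought to drive inbreeding depression. The convenient alternative, F_UNI, also counts coincidental homozygosity at common markers. That noise should reduce its slope to approximately var(F_ROH)/var(F_UNI) times the F_ROH slope. Because our donors vary little in true inbreeding, the reduction could be large regardless of sample size.

Genotype processing. Each combination of ancestry and array will be analysed separately, using autosomal calls without imputation or linkage pruning. We will exclude markers with minor allele frequency under 5%, and markers or donors with missingness above 3%. The PLINK options will be:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

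F_ROH will equal summed kilobases divided by 3,000,000. Any extension to sequenced or imputed genotypes will require fresh validation.

Estimation. Height will be modelled on F_ROH, age, sex and ten principal components. The first-cousin effect will be 0.0625 times the slope. We anticipate a slope standard error near residual SD/(√N × SD(F_ROH)), so intervals may be wide.

Estimator check. Published findings disagree, and common causal variants could favour F_UNI. We will obtain it with `--ibc`, compare the ratio of slopes with the ratio of variances, and enter both measures in one model. If rare variants are responsible, F_ROH should retain most of the association.

Sensitivity analyses. One model will contain the fractions in 1.5–5 Mb and longer segments, together with remaining homozygosity (`--het` F minus F_ROH). We expect the first two slopes to agree and the third to be near zero. A signal restricted to longer segments would raise concern about social confounding. We will assess linearity in F_ROH bins and add schooling and observance, recognising that schooling may itself be affected. If siblings are sufficiently numerous, we will regress within-family height deviations on F_ROH deviations.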